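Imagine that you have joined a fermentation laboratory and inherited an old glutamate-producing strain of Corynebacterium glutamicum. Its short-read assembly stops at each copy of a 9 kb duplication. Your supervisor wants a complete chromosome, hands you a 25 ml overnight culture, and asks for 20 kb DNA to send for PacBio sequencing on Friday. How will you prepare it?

What catches a specialist's eye is that length from that species. Its envelope resists detergents, while beating can leave 2–8 kb scraps. So borrow Zymolyase from the yeast bench. There is no yeast glucan here, but the bottle also holds protease, our plausible though unproven explanation for its usefulness. Put the pellet and 30 units into 2 ml of lysis buffer, whose 2% each of SDS, Triton X-100 and Tween-80 accompany 5 mM DTT, salt, EDTA and RNase. Allow thirty minutes at 50°C, then three hours at 37°C. Extract gently, and confirm the size by electrophoresis.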